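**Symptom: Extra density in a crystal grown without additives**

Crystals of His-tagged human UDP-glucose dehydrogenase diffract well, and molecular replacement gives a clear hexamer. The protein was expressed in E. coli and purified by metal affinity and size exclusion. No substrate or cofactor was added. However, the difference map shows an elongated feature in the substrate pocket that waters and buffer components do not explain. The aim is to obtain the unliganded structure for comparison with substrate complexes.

**Likely cause**

The pocket probably contains UDP-4-keto-xylose from the host. This mimic of UDP-xylose occupies most subunits and stabilizes the inactive hexamer, so the model may represent an inhibited state. Further size exclusion, dialysis or 1 M salt will not clear it. It needs an alkaline borate wash.

**Remedy**

Below, phosphate means 50 mM Na/K phosphate, pH 7.8. Continue every wash to baseline.

1. Load a fresh preparation onto cobalt resin. Ni-NTA should also work, but that is less certain, so examine the washes for lost protein.
2. Wash with phosphate containing 300 mM NaCl and 5 mM imidazole.
3. Wash with phosphate containing 1 M NaCl, and then with phosphate containing 10% glycerol.
4. **Apply 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the nucleotide peak at 260 nm has passed.** Have about 20 column volumes ready, and make more if necessary. Leave glycerol out of this solution, because it complexes borate and lowers the pH.
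5. Elute with phosphate containing 300 mM imidazole, and dialyze the imidazole away.

**Confirm before setting new drops**

1. Take a spectrum of an aliquot at about 7 mg/mL.
2. Boil it for one minute, cool it, spin out the precipitate and take a spectrum of the supernatant.
3. Normalize the readings to 1 cm. Divide supernatant A262 by 9,820 for molar nucleotide. Subtract supernatant A280 from the original A280 and divide by 50,600 for molar subunits. If nucleotide per subunit is not close to zero, wash longer with borate.
4. Assay unboiled enzyme at 100 nM with 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C, ideally by stopped flow. The 340 nm trace should rise without a lag. Five minutes of preincubation with 1 µM UDP-xylose should bring a lag back.

Be prepared to rescreen crystallization conditions, since the emptied protein may pack differently.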